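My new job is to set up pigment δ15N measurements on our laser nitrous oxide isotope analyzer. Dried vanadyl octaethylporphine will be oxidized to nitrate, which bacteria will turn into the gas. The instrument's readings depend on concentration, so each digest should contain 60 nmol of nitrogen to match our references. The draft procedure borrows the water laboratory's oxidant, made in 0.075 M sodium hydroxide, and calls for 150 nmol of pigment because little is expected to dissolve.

The figure that stands out is 0.075 M hydroxide. Decomposing 0.05 M persulfate takes about 0.1 M, so that much base would leave no reserve. This probably matters more than solubility, because a strongly alkaline reagent oxidizes the dry compound almost completely without ultraviolet help. Using a laser detector changes none of that chemistry.

I will switch to 0.5 M NaOH with 0.05 M recrystallized potassium persulfate (2.0 g and 1.35 g per 100 mL). The load must then fall to 60/4 = 15 nmol of pigment, or I would exceed the references tenfold.

Each portion gets dried in a combusted vial, sealed with 1 mL of reagent, and autoclaved for 55 minutes at 120°C beside procedural blanks. Before making gas, I will confirm that (nitrate − blank)/(4 × pigment), all in moles, is near one. Then I will compare δ15N with an elemental analyzer value.

The evidence extends only to pure standards, so field extracts will be irradiated until split samples give equal yields and δ15N either way.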